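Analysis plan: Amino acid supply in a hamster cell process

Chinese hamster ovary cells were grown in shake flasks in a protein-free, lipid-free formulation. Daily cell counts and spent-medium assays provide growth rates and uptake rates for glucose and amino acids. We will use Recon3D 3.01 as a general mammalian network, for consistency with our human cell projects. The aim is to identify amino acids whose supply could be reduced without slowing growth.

We will close sinks and demands, limit uptake to medium components and oxygen, and retain default secretion bounds.

The network will be repaired before any feed is simulated. As distributed, it has no route from fatty acyl-CoAs to the generic groups Rtotal, Rtotal2 and Rtotal3, so phospholipid synthesis would be blocked and every feed would return zero growth. Restoring the default triglyceride source would introduce carbon and energy that the flasks never received.

One reversible cytosolic reaction will convert one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Two more will interconvert Rtotal-CoA, one for one, with Rtotal2-CoA and Rtotal3-CoA. Measured fatty acid fractions will replace the assumed equal shares if available, with CoA kept balanced.

We will accept the model once temporary demands show that every donor and biomass phospholipid is producible, growth is positive, and closing all uptake abolishes ATP and carbon output. The diene donor cannot be linoleoyl-CoA, because these cells cannot synthesise linoleate.

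We will then lower each amino acid bound in turn and test promising reductions in flasks. Lipid fluxes will be reported as unvalidated.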